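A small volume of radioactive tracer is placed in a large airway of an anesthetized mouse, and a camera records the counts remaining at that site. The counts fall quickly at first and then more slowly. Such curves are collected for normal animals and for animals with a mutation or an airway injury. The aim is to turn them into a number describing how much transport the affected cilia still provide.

Deposit the tracer and image immediately after euthanasia, holding the body horizontal at 37°C. The reason follows from what removes the counts.

Define percent cleared as P(t) = 100 × [1 − N(t)/N(0)], where N is the count at the site. Its initial slope, usually fitted over five minutes, is a rate R(c, a) that depends on ciliary activity c and expiratory airflow a.

Scale the healthy breathing rate so that R(1, 1) = 1. Airflow can largely replace beating, making R(0, 1) roughly 0.8. A total defect therefore looks like a loss of only a fifth.

If the contributions were additive, subtraction would leave about 0.2 for healthy cilia. Yet cilia alone sustain nearly the full rate, so R(1, 0) is close to 1. Airflow is therefore no constant background, and it has to be removed physically.

With neither driver, R(0, 0) is about zero, which restores the full contrast. Retained transport is then 100 × R(c, 0)/R(1, 0), the ratio of affected to control slopes after death.

These premises have mixed support across laboratories. Test them using live and euthanized controls alongside known immotile mice, and do not assume that R is linear in c or that the argument extends to distal airways.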